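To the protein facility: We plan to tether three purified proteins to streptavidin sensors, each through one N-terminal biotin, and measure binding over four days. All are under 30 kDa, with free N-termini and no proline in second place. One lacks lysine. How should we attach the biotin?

Reply: You need a reagent to pick one group on three different surfaces. Any preparative step can make unplanned species that pass for real ones. By a different mechanism, PCR pairs long and short strands into hybrids that resemble new splice forms. Here, misplaced biotin would still bind streptavidin, and you would overestimate how much protein faces the right way.

Even the selective 2-pyridinecarboxaldehydes (2-PCAs) can attach persistently away from both the N-terminus and lysine, though nobody knows how often. Selectivity and stability depend on the pairing, so screen two 2-PCAs and a triazolecarbaldehyde on each protein: 50 µM protein, 100 equivalents, phosphate at pH 7.5, 37 °C, 23 hours. If double labels survive dialysis, map the singly labeled fraction or switch reagent. Choose by correctly placed biotin remaining on day four.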